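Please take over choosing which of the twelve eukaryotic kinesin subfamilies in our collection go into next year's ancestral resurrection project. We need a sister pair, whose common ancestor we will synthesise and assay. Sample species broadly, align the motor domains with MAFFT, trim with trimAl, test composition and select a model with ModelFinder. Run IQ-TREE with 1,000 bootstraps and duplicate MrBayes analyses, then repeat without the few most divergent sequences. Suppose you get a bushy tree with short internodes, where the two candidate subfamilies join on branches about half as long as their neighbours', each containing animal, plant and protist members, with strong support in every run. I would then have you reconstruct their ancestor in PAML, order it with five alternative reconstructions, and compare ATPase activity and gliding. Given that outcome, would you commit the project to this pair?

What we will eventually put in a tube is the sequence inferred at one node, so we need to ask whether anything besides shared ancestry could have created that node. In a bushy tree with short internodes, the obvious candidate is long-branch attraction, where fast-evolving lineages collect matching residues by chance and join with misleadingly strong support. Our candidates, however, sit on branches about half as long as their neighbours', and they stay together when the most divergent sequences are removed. Does that clear them? Only if we assume that unequal rates misplace just the fast lineages. This seems safe because slow sequences collect few chance matches and preserve the most history. But all twelve subfamilies share one tree. If the faster ones attract each other, the candidates' true relatives can be pulled away, leaving two slow subfamilies joined by retained ancestral residues. Our short internodes offer little signal to resist this, and dropping a few extreme sequences leaves the twofold contrast with their neighbours intact. Both programs could strongly support the same error, and we might synthesise a working motor for an exclusive ancestor that never existed.

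I would not commit yet, and would first rank divergence without using our tree. Count each sequence's unique substitutions at nearly invariant columns, and add 100 random sequences of average composition, one at a time, recording where parsimony attaches them. Remove lineages attracting at least 5% and repeat for about four rounds, then repeat both measures with each remaining subfamily's slowest member. If our candidates are consistently the least diverged, the pairing may be real but cannot be distinguished from artefact, and we should not order its ancestor. If the pairing cuts across that ranking, we can accept it provisionally and proceed.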